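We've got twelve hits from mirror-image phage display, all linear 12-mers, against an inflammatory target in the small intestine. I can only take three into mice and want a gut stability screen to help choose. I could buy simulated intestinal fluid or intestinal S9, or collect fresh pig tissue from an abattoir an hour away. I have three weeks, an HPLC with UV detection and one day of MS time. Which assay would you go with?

I'd use fresh pig jejunum, including its contents. All-D peptides will probably all survive simulated fluid, and S9 misses most luminal activity.

- In week one, collect on ice from three pigs and freeze pooled aliquots of clarified contents and mucosal homogenate, without protease inhibitors.
- Next, incubate 100 µM peptide in each at 37 °C, sampling duplicates at 0, 1 and 4 hours for HPLC. Include matrix blanks and an L-peptide to prove activity.
- Save the MS day for confirming that your finalists' peaks are intact peptide, ideally after incubation in mouse intestinal contents too. If any has an uncapped terminal glycine, mucosal peptidases may still trim it, since glycine has no D form. This may not hold for every peptide, so check for losses of 57 Da.

If matrix peaks swamp the UV, fall back on simulated fluid with pancreatin. All twelve may well survive, in which case choose on potency and solubility.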